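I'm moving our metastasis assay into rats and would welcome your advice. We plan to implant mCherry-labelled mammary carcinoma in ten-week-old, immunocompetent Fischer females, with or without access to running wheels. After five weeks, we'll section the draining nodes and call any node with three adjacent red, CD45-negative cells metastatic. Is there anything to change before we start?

Your rule lets one protein establish a cell's identity after prolonged contact with other cells. Proteins get passed around, and their new holders are then misnamed. Natural killer cells, for instance, pick up CD3 from activated T cells in culture and are discarded as T cells.

Your error would be one of inclusion. In immunocompetent mice, tumour-derived tdTomato builds up on follicular dendritic cells irrespective of metastasis. They are CD45-negative and sit side by side, so they would pass your rule. I suspect the same for mCherry in rats, though I can't assume it. If so, unaffected nodes would score positive and conceal any effect of exercise.

First stain a few draining nodes for CD21/35 and IgD, or equivalent network and follicle markers validated in rats. Transferred reporter should appear as a mesh following the networks. Exclude any such signal, plus macrophage puncta, and score only intact, nucleated cells filled with mCherry. Finally, collect at matched primary tumour sizes, since running might also alter growth.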